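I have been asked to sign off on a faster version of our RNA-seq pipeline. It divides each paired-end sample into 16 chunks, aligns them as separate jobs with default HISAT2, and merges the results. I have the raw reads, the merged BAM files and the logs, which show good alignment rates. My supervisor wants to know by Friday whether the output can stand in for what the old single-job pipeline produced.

First I should align one sample unsplit and calculate 100 × (merged − unsplit) / unsplit for unique reads and secondary alignments. HISAT2 learns junctions as it runs, and they seem mostly to add possible placements. Each chunk learns fewer, so some multimappers will pass as unique. I expect a percent or two more unique reads and around a tenth fewer secondary alignments, which I must not call an improvement. Alignment rate will barely move, so it cannot establish equivalence. The evidence for those sizes is narrow, so I will report our own.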